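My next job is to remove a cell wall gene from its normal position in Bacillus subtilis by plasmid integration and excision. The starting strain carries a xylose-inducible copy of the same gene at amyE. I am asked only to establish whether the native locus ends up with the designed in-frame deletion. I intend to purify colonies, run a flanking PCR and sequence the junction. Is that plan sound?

I would worry about an unnoticed copy if I were claiming that the gene had left the genome. This kind of deletion can leave one elsewhere, although the evidence is slight, and junction checks would miss it.

Here, though, the strain is meant to keep a copy at amyE, and my question concerns only the native locus. Primers inside the gene would amplify that intended copy even in a perfect clone. Flanking PCR and junction sequencing answer exactly what I have been asked, so I will go ahead as planned.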